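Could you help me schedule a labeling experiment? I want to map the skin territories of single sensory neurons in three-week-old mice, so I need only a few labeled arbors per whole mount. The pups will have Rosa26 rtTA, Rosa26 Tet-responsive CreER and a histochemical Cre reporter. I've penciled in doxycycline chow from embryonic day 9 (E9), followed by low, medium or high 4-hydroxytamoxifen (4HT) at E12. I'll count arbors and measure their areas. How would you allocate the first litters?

Spend them on the doxycycline start date. In retinal ganglion cells, this system gives little or no labeling with starts after about E5, even at high 4HT doses. That deadline isn't established for your neurons, but if it applies, all three groups could be empty.

1. Record plugs, and start chow containing 1.75 mg/g doxycycline at E0, E2–E4 or E9.
2. Give the mothers one intraperitoneal 4HT injection at E12, all at the same dose.
3. Run chow-only litters for every start. In the retina, exposure from conception produces some recombination without 4HT.
4. Count labeled neurons in several pups per group. An E2–E4 start can give sparse retinal labeling, but it depends on dose and sometimes gives none.

If controls contain labeled neurons, you cannot attribute that schedule's recombination to the injection. Try less doxycycline or a later start within E2–E4, and confirm that enough arbors remain. If even E0 with 4HT is blank, check doses, delivery, driver and reporter.

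Proceed with a start that yields separable arbors and unlabeled controls, and tune the density from there.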